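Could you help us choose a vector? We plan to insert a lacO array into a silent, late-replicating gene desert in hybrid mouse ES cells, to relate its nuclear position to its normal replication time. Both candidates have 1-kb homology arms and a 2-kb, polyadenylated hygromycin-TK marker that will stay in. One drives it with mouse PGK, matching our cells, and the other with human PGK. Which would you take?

Since the marker stays, you will be describing a silent region with a working gene inside it. Anything active that is left at the site of a measurement can change the property measured, and the change then passes for the site's natural behaviour. A transcription unit can make its surroundings replicate earlier, probably through elongation, although that hasn't been separated from other promoter properties.

Your marker could therefore pull the tagged allele forward in S phase. You would pair its position with a replication time that the untouched locus doesn't have.

Matching the species is no protection. Mouse PGK driving a short hygromycin-TK transcript can partly advance a late domain in mouse ES cells, where human PGK gives resistance with no detectable advance. That direct contrast rests on one locus, but human PGK also leaves timing alone at nearly all other sites examined.

Take the human PGK vector, and sequence the promoter to confirm its species. Keep the transcript short and terminated, and don't aim it into a long gene, because human PGK can also advance timing when it drives one. Target one allele and make a marker-only line alongside. In biological replicates, calculate log2(early/late) in 50-kb bins, subtract the homolog from the edited allele, and then subtract the same difference in parental cells. If the marker-only line advances beyond replicate variation, excise or redesign the cassette before you start imaging.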